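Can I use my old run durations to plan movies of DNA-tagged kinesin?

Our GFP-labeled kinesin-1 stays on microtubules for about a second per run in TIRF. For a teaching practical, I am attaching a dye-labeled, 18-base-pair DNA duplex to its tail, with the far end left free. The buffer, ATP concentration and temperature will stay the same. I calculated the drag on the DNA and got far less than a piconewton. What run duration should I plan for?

Plan for about one second, as before. A drag calculation can mislead when the cargo is much larger than the motor, as kilobase DNA is. Such a cargo slows a detached motor's escape, probably letting it rebind between frames, so that separate runs merge and look up to about half again as long.

Your duplex is only about 6 nm long, which is smaller than the motor itself. A tagged motor will diffuse away about as quickly as an untagged one. Keep your movie settings and fit the durations as usual, with no correction.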